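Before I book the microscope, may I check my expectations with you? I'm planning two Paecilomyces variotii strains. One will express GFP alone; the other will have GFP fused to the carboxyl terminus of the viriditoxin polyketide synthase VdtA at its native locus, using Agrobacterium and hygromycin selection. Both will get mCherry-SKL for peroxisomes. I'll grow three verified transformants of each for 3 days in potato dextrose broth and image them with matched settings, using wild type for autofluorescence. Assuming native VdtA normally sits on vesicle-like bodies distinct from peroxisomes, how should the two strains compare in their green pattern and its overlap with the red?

I'd expect the two strains to look clearly different. Free GFP has no targeting signal, so it should fill the cytoplasm with an even glow, usually entering nuclei and leaving vacuoles darker. The fusion should follow VdtA and give discrete green spots or small round bodies. Both strains should have red peroxisomal dots.

What gives me a moment's pause is whether the tag could send VdtA to the wrong place. A carboxyl-terminal GFP can mask an SKL-type peroxisomal signal, which has to sit at the very end of the protein, and that could make a peroxisomal enzyme look non-peroxisomal. But that requires VdtA to be imported that way in the first place, and on your assumption it lives elsewhere. Nothing you've described suggests that its association with those bodies needs a free carboxyl end, and expression from the native locus makes overexpression aggregates unlikely. The mCherry has its own exposed SKL, so its import is unaffected.

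So your expectation holds. In the GFP-only strain, you should see red dots against diffuse green, with no green enrichment at those dots. In the VdtA-GFP strain, you should see green puncta above the wild-type background and a separate population of red ones, with only occasional yellow where two lie close together in a narrow hypha. Brightness may vary among the three transformants, but the pattern should agree. Go ahead and book the microscope.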